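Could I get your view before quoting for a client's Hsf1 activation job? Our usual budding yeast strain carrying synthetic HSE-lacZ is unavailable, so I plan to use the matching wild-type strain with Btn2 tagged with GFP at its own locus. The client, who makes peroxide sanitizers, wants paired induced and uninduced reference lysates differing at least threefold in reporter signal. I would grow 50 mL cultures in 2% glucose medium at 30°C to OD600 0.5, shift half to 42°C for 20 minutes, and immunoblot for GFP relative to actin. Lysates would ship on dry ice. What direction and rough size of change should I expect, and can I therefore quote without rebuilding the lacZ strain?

BTN2 is among the most strongly heat-induced Hsf1 targets, and its protein is scarce in unstressed cells. At 30°C and OD600 0.5 in 2% glucose, the cultures are well short of nutrient exhaustion, so I expect a low baseline with plenty of room to rise.

What does the GFP bring besides an epitope? Its slow maturation would matter for fluorescence after twenty minutes, but an immunoblot detects the polypeptide regardless. It might stabilize the normally short-lived Btn2, and tagging usually replaces the native terminator. Either could raise the baseline somewhat, but the native promoter remains, and I doubt they would compress such a strong response below threefold.

The heat also does more than activate Hsf1. At 42°C general translation slows, but newly made heat shock transcripts are preferentially translated, and twenty minutes allows protein to accumulate. A 25 mL culture warms within a few minutes in a shaking water bath. Msn2 and Msn4 respond too, so this is a less exclusive readout than a synthetic HSE, but the client has specified a signal difference between reference lysates. Actin abundance should barely move in that time.

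Btn2 itself associates with misfolded protein deposits, which matters for extraction. A gentle lysis followed by a clearing spin risks discarding some of the induced signal, whereas ordinary denaturing extraction recovers it. As for peroxide, it is the client's product and never touches these cultures. Dry ice can acidify poorly sealed samples, but that should not erase a denatured GFP epitope.

I would quote with the Btn2-GFP strain, without rebuilding the lacZ reporter. Expect GFP relative to actin to increase on the order of tenfold. I am confident of clearing threefold, though less sure of the exact size. Prepare the lysates by denaturing whole-cell extraction so that aggregate-associated Btn2 stays in the sample.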